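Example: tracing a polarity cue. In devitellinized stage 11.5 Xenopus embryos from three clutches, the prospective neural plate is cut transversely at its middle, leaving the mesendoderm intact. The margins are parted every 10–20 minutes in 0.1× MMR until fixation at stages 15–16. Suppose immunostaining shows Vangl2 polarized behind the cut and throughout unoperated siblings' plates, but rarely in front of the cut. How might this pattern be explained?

I first wonder what the handling does besides separating the two halves. Dilute MMR suits an intact embryo, but a repeatedly opened wound exposes inner cells to low salt and low calcium, which can swell them and loosen their contacts. Each parting also renews the injury. Could that erase Vangl2 polarity? It might near the margins, but both sides share the bath and the handling, and the posterior side still polarizes. Damage would have to be strongly one-sided and extend across the anterior plate, which seems unlikely if that tissue looks healthy. Devitellinization, fixation and staining are likewise shared by both halves, and the siblings show that anterior polarity is detectable at this stage.

The cut also releases tension. That matters more, because strain can help orient planar polarity, and the anterior piece loses its connection to the extending posterior tissue. I regard this as a candidate for the cue itself, which the experiment cannot distinguish from a chemical signal.

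The likeliest explanation is that a polarizing influence travels forward through the plane of the neural plate from a posterior source, plausibly the blastopore lip region, and is still needed after stage 11.5. Tissue behind the cut remains connected to it, while tissue in front does not. Provided the mesendoderm still advances beneath and contacts the anterior plate, signals from below are insufficient alone. The cue could be a diffusible molecule, a cell-to-cell relay or mechanical force. I would next test whether letting the cut heal, or grafting a lip in front of it, restores polarity.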